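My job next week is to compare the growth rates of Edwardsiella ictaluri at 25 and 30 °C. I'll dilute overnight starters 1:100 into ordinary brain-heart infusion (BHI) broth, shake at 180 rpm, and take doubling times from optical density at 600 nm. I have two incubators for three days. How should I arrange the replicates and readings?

I'll be diluting cells into unsupplemented medium, and replication won't help if the dilution itself stops them growing. That can happen when cells rely on numbers to neutralize something toxic. On BHI agar this species can grow in patches, probably because peroxide stops lone cells. For colony counts, or for judging a selective agar, I'd want plates with bovine liver catalase at 100 U/mL.

But none of my measurements passes through a plate. The organism grows well in ordinary BHI broth, and I'm reading turbidity directly, so the medium stays as it is.

I'll split one independent starter between the two temperatures each day, giving three paired replicates. I'll read hourly against a broth blank and fit the straight part of log density against time.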